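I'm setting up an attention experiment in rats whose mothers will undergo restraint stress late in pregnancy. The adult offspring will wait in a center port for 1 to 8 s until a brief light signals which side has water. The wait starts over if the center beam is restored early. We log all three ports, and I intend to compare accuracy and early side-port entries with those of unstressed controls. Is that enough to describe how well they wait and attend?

Add a second main measure of waiting: how often a rat leaves the center port before the light and comes back without entering a side port. Your entry count would score such a trial as a perfect wait. After heavy prenatal ethanol exposure, rats make more of these hold breaks without clearly making more early entries, in a task where leaving just pauses the clock. You have a different treatment and a clock that resets, so treat that as a reason to look, with either measure possibly proving more informative.

Specify both outcomes now. Extract them per trial from your logs, omit any correction trials, and handle extreme values identically. Decide beforehand whether to separate short and long waits. Then compare the two standardized stress effects directly, accounting for litter, because a lone significant result cannot show which measure is better.

Use the name hold breaks in your report, since a fidgety rat might produce them without being impulsive or inattentive. Keep accuracy as your attention measure, and report both waiting measures beside it however they turn out.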